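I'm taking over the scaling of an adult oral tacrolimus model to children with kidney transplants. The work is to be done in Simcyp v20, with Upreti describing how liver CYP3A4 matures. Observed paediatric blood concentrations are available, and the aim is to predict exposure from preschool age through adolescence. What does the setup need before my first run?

I'll give the intestine the Upreti curve too, by copying across the liver's CYP3A4 ontogeny parameters. Left alone, v20 keeps the gut at its adult level, and AUC comes out around double what these children show. The change clears most of that error, though I should expect high peaks and slightly low troughs. Other labs' results are mixed, so I'll keep the liver constant and test flat and Upreti guts against our observed AUC, peak and trough by age. Upreti in both organs goes into my first run.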